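Equal calcium peaks in immortalized APOE3 and APOE4 astrocytes might suggest that genotype is irrelevant. If the cells were washed into serum-free saline, however, the wash itself raised the APOE3 response, probably by withdrawing lipoproteins.

Similarly, a chick retina that barely responds to light may have been healthy until trimmed. Cut corners tend to start a suppressive wave of depolarisation, probably through minor injury. In each case, bench work leaves a mark that looks like biology.

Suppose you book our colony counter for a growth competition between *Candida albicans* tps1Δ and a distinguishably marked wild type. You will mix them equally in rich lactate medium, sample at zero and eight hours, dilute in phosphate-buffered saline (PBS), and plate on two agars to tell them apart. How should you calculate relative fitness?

Before choosing a formula, consider the change of liquid between flask and plate, since strains can tolerate the same handling differently. Like the astrocyte wash, dilution can act on one genotype, and the mutant's share would read low. If that loss changes as the culture grows, it will masquerade as a fitness difference in either direction.

Lactate-grown tps1Δ cells lose viability within 20 minutes in PBS, apparently from hypoosmotic shock, and dividing by the starting ratio need not cancel this. Please make all dilutions in sterile 1 M sorbitol and plate promptly. At both sampling times, confirm that each strain recovers as well as from growth medium after a 20-minute hold. Then calculate fitness from the change in strain ratio.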